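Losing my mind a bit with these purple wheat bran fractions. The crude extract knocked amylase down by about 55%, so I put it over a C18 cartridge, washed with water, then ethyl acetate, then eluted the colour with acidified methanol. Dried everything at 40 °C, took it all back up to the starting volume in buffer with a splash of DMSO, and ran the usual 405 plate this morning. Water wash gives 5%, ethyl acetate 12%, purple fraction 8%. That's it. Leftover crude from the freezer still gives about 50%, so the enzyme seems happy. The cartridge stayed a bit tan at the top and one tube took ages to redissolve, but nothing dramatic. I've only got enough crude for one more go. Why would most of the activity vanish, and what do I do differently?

My bet is that your activity is in that tan band. Tannin-like polymers and bran lipids can inhibit amylase and cling to C18. Before spending the crude, try these in order:

- If you still have the cartridge, strip it with a few bed volumes of 70% acetone, then neat acetone. Remove the solvent and assay both against a solvent blank.
- The slow tube may still hold active material. Sonicate any residue in neat DMSO, then dilute with buffer, matching DMSO in the controls.
- Activity may be split between fractions, since yours already total roughly 25%. Recombine them, each at its original concentration. Getting back near 50% means they act together.
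- Drying, especially in acid, may have damaged the inhibitor. Dry a little crude with acidified methanol, redissolve it and compare with untreated crude.

Also check the pH of a crude assay well. If it is low and neutralising removes the inhibition, your original 55% was largely an acid effect.

If none of that explains it, check the purple fraction's inhibition by calorimetry before writing it off. Black carrot pigment preparations can inflate chloronitrophenol readings at 405 nm and hide modest inhibition despite enzyme-free blanks, though this may not apply to wheat, especially as your crude shows clear inhibition.

For the last run, pilot with a tenth of the crude. Keep the loading flow-through, add the acetone elution, use only 0.1% formic acid in the methanol, and stop evaporating before dryness. If recovery stays poor, skip the cartridge and partition between water and ethyl acetate, assaying both layers and any interface material.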